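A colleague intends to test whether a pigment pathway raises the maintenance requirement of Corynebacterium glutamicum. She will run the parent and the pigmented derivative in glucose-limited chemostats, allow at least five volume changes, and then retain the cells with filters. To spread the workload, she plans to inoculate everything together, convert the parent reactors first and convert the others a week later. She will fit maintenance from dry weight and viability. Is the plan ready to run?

The measurements are suitable, but the timetable needs revising. Every pigmented culture would spend a week longer in the chemostat than every parent culture, so the design cannot separate the pathway from the wait.

Five volume changes do not settle this. They flush out the old medium without guaranteeing that the cells have finished changing. In glucose-limited cultures of a protein-secreting Δflo8 strain of the yeast Komagataella phaffii, a chemostat of 18 days at 0.025 h⁻¹, instead of 12, leads to close to double the maintenance in the retentostat, with lower viability and biomass yield. Those extra days amount to only about five doublings. The effect is not established in C. glutamicum, so she should neither apply a twofold correction nor presume that her extra week is safe.

I recommend these changes:

1. Work out when steady state can be confirmed for both strains. Five volume changes take 5/D hours, where D is the dilution rate per hour.
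2. Fix a switch shortly after that point, and write down the dates before inoculation.
3. Use that duration for every reactor. Spread the workload by starting the second set a week later.
4. Log actual durations and keep any overdue run out of the main comparison, analyzing it on its own.

She should not solve the mismatch by making the parent wait too, since both strains might then have elevated maintenance.

If the facility makes long or uneven holds unavoidable, she should compare the longest with a prompt switch, using replicates of each. The long-hold group is inoculated earlier from the same cell bank, so that both groups begin retention on one day with one medium lot. She then weighs their differences in viability and in maintenance, fitted from viable biomass accumulation, against the variation among replicates.

I would approve the plan once the inoculations are staggered and every reactor has the same early switch.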